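A blob-shaped track is easily misread as a bead that is not turning. Yet many beads attached to working rotary motors leave such tracks, and analyzing only clear circles can underestimate speed. Selecting for the ideal appearance removes a distinct part of the population, which better measurement of the survivors cannot restore.

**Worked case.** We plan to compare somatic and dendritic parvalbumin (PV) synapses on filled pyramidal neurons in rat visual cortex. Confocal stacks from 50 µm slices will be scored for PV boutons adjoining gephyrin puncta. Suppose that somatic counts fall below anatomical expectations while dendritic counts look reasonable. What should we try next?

Here too, candidates must show one hallmark, and a class lacking it would vanish. The gephyrin punctum corresponds to the circle, and unmarked contacts to the blobs. In mouse barrel cortex, gephyrin misses a fifth to a third of somatic PV synapses but about a tenth of dendritic ones, understating somatic targeting. In rat visual cortex, this is a suspicion to test.

Bead tracks can simply be reanalyzed, but these contacts need new staining. Define synapses as synapsin-positive PV boutons within 0.15 µm of GABA-A receptor α1 on the cell, considering γ2 if subunit composition varies. Then identify a subset by electron microscopy and measure each marker's misses on somata and dendrites separately. If the suspicion holds, gephyrin should fail more often on somata. After subtracting false positives, correct each receptor-based count by its compartment's detection rate.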